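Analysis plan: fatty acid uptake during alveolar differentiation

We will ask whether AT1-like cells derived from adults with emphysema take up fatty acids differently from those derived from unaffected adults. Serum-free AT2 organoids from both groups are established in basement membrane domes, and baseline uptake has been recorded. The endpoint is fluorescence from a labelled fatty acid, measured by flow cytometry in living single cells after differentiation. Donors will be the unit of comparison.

All analysed samples will be differentiated by LATS inhibition in complete expansion medium, with Wnt activation and growth factors maintained. Withdrawing them is dispensable for AGER induction and, together with the inhibitor, can make adult organoids unhealthy and resistant to dissociation. Differences in harvest damage could then masquerade as a disease effect.

Ten-day cultures will receive TRULI for one week, provisionally at 10 µM, with feeds two to three days apart. TrypLE digestion at 37°C will be assessed with pipetting every four minutes and ended when single cells predominate, allowing up to thirty minutes. Each duration will be recorded. Cells will be washed cold and rewarmed for labelling.

As the cultures will retain AT2 cells, the endpoint will be median fluorescence among live AGER-positive singlets. Conclusions will apply to a predominantly transitional population.

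Neither a viability gain nor this readout is established. Spare domes will therefore be used to validate uptake and fix the dose by live AGER-positive yield. Intact organoids stained for AGER and SFTPC will be examined for evidence of selective loss during digestion.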